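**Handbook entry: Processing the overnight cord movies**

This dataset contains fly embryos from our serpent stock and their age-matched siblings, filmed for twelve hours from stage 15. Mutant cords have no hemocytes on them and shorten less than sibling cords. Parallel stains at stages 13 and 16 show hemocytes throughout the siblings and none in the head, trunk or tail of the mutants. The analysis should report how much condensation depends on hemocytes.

A bare cord can mislead when hemocytes are merely held in the head, as with RacN17. Their continued collagen IV output there is associated with gut herniation, cord deformation and an exaggerated condensation defect. Here the stains show no hemocytes anywhere, early or late, so the ordinary comparison is appropriate.

1. Inspect each movie as usual, recording any gut or cord damage and analyzing those embryos separately. Injury can alter length in any genotype.
2. Trace length and tail position at matched ages. This distinguishes the first three hours or so of rapid shortening from the slower phase that follows.
3. Compute S = (initial length − final length)/initial length for each embryo. Dividing by the initial length allows for differences in starting size.
4. Report 1 − mean S(mutant)/mean S(sibling), with its uncertainty. No additional cross or adjustment is needed, because there are no trapped cells.
5. Describe the result as dependence on hemocytes. The mutants lose corpse clearance and other functions along with their main collagen supply.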